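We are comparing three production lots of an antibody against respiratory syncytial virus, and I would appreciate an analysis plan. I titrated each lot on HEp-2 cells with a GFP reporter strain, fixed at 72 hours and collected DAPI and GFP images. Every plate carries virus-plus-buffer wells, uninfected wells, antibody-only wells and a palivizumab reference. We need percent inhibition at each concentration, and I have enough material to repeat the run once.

Most people would start with the fraction of cells that are green. However, RSV fuses and eventually kills HEp-2 cells, and a dying syncytium can lose GFP while its nuclei remain on the plate. Those nuclei would be scored as uninfected. Buffer wells will probably suffer most, because infection is furthest along there, so your antibody could look less potent than it is.

The essential addition is to detect syncytia from DAPI alone.

1. Segment the nuclei, relaxing any size filter that would reject large clumps.
2. Join closely spaced nuclei with SplitOrMergeObjects in CellProfiler, and filter the clusters by area or nuclear count. Adjust the cutoffs until they recover hand-marked syncytia, including dark ones, and find almost none in uninfected wells of similar density.
3. Measure GFP area separately, taking the threshold from uninfected wells.
4. Report syncytium count, GFP area and nuclei per imaged area. Include cluster area, since counts can drop when syncytia join.
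5. For one overall score, take the fraction of nuclei inside either a GFP region or a syncytium, counting each once. If packed nuclei cannot be resolved, use DAPI-positive area throughout.
6. For each infection measure, calculate inhibition as 100 × (buffer − antibody) / (buffer − uninfected), using control means from the same plate.
7. Overlay the masks and record the share of dark syncytia in each condition. Palivizumab should reduce both GFP and syncytia while preserving cells, and antibody-only wells should show no clumping. Dim wells full of syncytia suggest advanced infection or quenching, whereas dim wells with few nuclei suggest toxicity or detachment.

The evidence for this fading comes from mouse hepatitis virus in L929 cells, so its timing and extent need checking for RSV. Before your repeat, follow GFP, brightfield and Annexin V over time, then fix at or just before peak fluorescence. Clustering cannot recover cells that have already detached.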